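A probe proven on one version of its target can overlook another. A PCR test identifies a Listeria lineage by one marker gene, yet nearly identical members of that lineage can lack it, probably through deletion by mobile DNA. Discarding negatives then throws away true matches.

Similarly, the membrane dye DiI can fill very thin cell protrusions poorly, possibly because it partitions unevenly, making them seem fewer and shorter. The mechanisms differ, but both tests make something present look absent.

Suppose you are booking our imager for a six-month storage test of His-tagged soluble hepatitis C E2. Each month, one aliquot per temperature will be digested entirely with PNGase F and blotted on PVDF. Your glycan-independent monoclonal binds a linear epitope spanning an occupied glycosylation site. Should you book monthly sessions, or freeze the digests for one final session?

Book a pilot first. Your antibody, like the PCR or the dye, may miss one version of its target, and digested E2 would then seem to have decayed in storage. Here, however, you create that version yourself and can avoid doing so.

PNGase F can erase the signal from an epitope spanning a glycosylation site, even if the antibody needs no sugar and the asparagine is not a critical contact. Conversion of that asparagine to aspartate is probably responsible, though the evidence is narrow. Before committing your aliquots, blot untreated, PNGase F-treated and EndoH-treated E2 with your monoclonal, and a duplicate with anti-His. EndoH keeps the asparagine, so that lane may stay visible. If only anti-His detects the PNGase F product, leave the series undigested or quantify the tag, and then book your sessions.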